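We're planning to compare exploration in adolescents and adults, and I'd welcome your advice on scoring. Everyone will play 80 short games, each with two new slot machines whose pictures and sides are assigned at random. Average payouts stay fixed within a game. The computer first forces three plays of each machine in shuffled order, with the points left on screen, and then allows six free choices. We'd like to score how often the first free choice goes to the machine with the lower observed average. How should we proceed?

A hasty verdict would wrongly throw out this score as contaminated by habit. That ambiguity arises when someone practises choosing one option, the rewards reverse, and the fitted values cross. Choices of the old favourite then count as exploration whatever produced them. Your machines are new in every game, both have been played three times, and you score the first free choice. There is no old favourite, so the usual score suits your design.

1. For each game, average the three forced outcomes from each machine. Use the points the participant saw, since the programmed means are hidden from them.
2. Set aside games with tied averages, which have no lower-valued machine, and games with no response. Record how many remain for each person.
3. Code the first free choice as 1 if it goes to the machine with the lower average and 0 otherwise. Leave the other five free choices out, as you intended, because by then sampling depends on the participant's own decisions.
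4. Divide each person's total by their number of scored games. Plot these proportions by age group so that readers can see the spread.
5. Fit a mixed-effects logistic regression to the coded choices, with age group and the absolute gap between the two averages as predictors and a random intercept for each participant. The gap belongs in the model because people pick the lower machine more often when the two are close. The intercept accounts for each person contributing many games.
6. Give the age effect as an odds ratio with its confidence interval, along with each group's mean proportion.

In the methods, define the measure as choosing the lower observed mean after equal sampling, the conventional index of random exploration. If adolescents do this reliably more often at the same gap, conclude that they show more random exploration on your task.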